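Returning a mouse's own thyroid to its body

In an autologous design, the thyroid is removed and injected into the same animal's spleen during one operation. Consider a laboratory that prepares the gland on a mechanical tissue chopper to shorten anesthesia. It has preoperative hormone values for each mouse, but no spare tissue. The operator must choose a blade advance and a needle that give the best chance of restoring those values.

Most people would first set the chopper to 0.2 mm so that oxygen reaches every cell. Yet such fragments tend to disappear, probably because the blade injures most of their follicles and capillaries. Central hypoxia is the lesser danger, as the spleen restores perfusion in roughly two days.

Set the advance to about 0.7 mm, cut to that width in each dimension, and use a 20G needle. The pieces will squeeze through its slightly narrower bore. Support for these sizes is thin and mixed across laboratories, so confirm survival in four-week sections before adopting the setting.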